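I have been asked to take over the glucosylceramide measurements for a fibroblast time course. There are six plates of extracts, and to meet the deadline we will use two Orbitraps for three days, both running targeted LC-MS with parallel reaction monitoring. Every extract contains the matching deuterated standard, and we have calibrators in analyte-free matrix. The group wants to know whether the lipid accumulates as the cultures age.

My first thought is to calibrate each machine once. But that assumes the light-to-heavy area ratio holds for three days, and sphingolipid ratios can wander despite a perfectly matched label. If I loaded the cultures in age order, a rising response would pass for accumulation.

So I will randomise ages across machines and days. Above all, each plate gets a complete calibration series, and each extract gets the acceptable curve nearest in time on its own instrument. A simultaneous curve on the other Orbitrap is no substitute.

I will fit ratio = a + b × concentration separately for every series, weighting by 1/concentration, and report (ratio − a)/b. For this exploratory job, acceptable means r² above 0.99 with six or more standards within 25% of nominal.

Six injections of pooled extract per plate will show whether it worked. I want a coefficient of variation within 25%, no trend, and no jumps between curves or machines. I cannot predict which way either instrument will move, so I will plot their slopes separately.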